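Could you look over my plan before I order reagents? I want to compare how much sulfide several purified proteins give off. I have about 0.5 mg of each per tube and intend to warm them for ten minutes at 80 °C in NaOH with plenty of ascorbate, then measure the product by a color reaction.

Your mixture pairs ascorbate with NaOH at 80 °C, where it can sharply depress the sulfide yield. Drop it, because alkaline release requires no reductant. Heat each protein with only 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mM zinc acetate, all final concentrations. The phosphate varies less than NaOH, SDS keeps protein dissolved, and zinc catches sulfide as it appears, so include it from the start. Also heat for longer. Use 45 minutes at 95 °C, or try 60 minutes at 80 °C and confirm that the signal has stopped rising.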